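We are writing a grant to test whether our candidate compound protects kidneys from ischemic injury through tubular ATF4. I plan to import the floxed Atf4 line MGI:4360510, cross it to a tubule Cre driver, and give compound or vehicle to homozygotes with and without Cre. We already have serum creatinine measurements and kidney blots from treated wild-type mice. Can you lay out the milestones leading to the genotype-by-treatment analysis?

A genotype-by-treatment interaction can reveal dependence on ATF4 only if the genotypes differ in ATF4, and yours may not. The cassette in MGI:4360510 is reported to disrupt the splice donor following exon 1, making homozygotes deficient without Cre. Your compound could then perform identically in both groups and seem independent of ATF4, while every PCR looked right. Support is limited to one colony, with protein examined only in sensory ganglia, but assume the kidney is affected until you show otherwise.

1. Before importing, ask the supplier how Cre-free homozygotes compare with wild types, and request DNA and tissue. Search later users' methods sections for problems, and identify an alternative line now.
2. Sequence through each insertion and align to normal Atf4, including the splice sites of noncoding exons. Removing a selection cassette may leave a damaged junction unrepaired.
3. Intercross heterozygotes lacking Cre. Compare the homozygote share at weaning with 25% by a binomial test, and track survival, weight and eye size.
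4. Make induced protein the decisive milestone. Blot stressed kidney from homozygous and wild-type littermates, or their cultured tubule cells after thapsigargin. Resting samples contain too little ATF4 to be informative. Subtract background, normalize for loading, and calculate retained expression as induced homozygote signal over induced wild-type signal. Weigh any deficit against the spread among wild types.
5. Verify the stimulus with an upstream marker, such as PERK phosphorylation for thapsigargin. Measure targets such as Asns, and run RT-PCR across the suspect junction. If induced wild types show no ATF4, fix the assay first.
6. Choose the design. A ratio around one, healthy mice and protein loss after Cre justify your four groups. A partial ratio requires adding wild types on compound and vehicle. Around zero, use another validated allele or tubule-directed knockdown, then test the interaction.

Budget for that last outcome. This line could still provide whole-body knockouts and wild-type littermates from heterozygous parents, but it could not locate the drug's action in the tubule.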